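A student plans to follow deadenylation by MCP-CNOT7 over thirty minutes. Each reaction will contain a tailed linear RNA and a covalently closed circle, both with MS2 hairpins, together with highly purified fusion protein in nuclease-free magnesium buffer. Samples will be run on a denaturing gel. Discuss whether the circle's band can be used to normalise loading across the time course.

Model answer: The analysis assumes that a tethered protein will spare an RNA lacking its substrate. In cells that assumption can fail. CNOT7 and DCP1A can each lower protein output from synthetic circles by over 90%, exceeding the roughly 40% for YTHDF2 on plasmid-derived circles, so cellular effectors must be chosen by measurement. They probably recruit other decay or translational repression machinery.

Any such indirect action needs other cellular components, and this reaction contains none. Nor is translation being measured. Only CNOT7's own chemistry remains, and as an exonuclease it requires a free 3′ end, which the circle lacks.

The circle is therefore a suitable standard. Divide the fully tailed RNA's intensity by the circle's in each lane, and plot this against time.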